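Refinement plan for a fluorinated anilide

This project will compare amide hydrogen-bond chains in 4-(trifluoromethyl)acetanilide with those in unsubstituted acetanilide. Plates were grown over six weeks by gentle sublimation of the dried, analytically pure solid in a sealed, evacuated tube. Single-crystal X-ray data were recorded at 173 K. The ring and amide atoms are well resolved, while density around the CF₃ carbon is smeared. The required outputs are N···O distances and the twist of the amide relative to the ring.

The smeared density will be treated as rotation of an intact CF₃ group. Replacement by a carboxyl group is a concern when compounds with this substitution pattern, especially basic salts, stand for weeks in water-containing solvent. These plates grew from the vapour of a dry, neutral solid, leaving no opportunity for hydrolysis. No additional identity testing is scheduled.

Two sets of fluorine positions will be drawn from the difference map and given complementary occupancies. Equivalent C–F and F···F distances will be restrained to match. The sites will be refined isotropically at first, then anisotropically with rigid-bond restraints. A third orientation will be introduced only if substantial density remains and its occupancy refines stably.

The amide hydrogen will be located from the map. We will accept the model when shifts are negligible, displacement parameters are physically reasonable and no significant peaks surround the group. The N···O distances and twist angles will then be tabulated with standard uncertainties, alongside the measurement temperature of each structure being compared.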